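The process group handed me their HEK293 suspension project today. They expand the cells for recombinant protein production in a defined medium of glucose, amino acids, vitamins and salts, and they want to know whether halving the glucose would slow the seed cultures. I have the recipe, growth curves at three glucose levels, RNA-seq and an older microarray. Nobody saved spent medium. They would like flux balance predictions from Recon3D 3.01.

A quick run with default sinks would predict growth on fat that our flasks never receive, because a triglyceride sink acts as a source. Closing it would give zero growth at every glucose level. The model needs Rtotal, Rtotal2 and Rtotal3 for its phospholipids, yet has no route to these generic groups from the acyl-CoAs it makes. Connecting them is my main job.

I will shut sinks and demands, permit uptake of only the recipe and oxygen, and leave secretion at its defaults. In the cytosol I will add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, followed by Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Equal parts are a guess. If someone has a fatty acid profile, I will use it and make the donor coefficients sum to four to conserve CoA.

One unavailable donor would stall the whole reaction, so each gets a temporary demand test. The octadecadienoyl species cannot be linoleoyl-CoA, since these cells cannot make linoleate. Next I need to see phospholipids and biomass form, and no ATP or carbon emerge with every uptake shut.

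Only then can I address glucose. Dividing concentration by culture time could exaggerate the cost of halving it, and I lack uptake rates, so I will constrain by expression. A single zero could kill growth, so zeros become the RNA-seq median times the gene's array intensity relative to the array median. Unmatched genes get the observed maximum. I will add isoenzymes, take the lowest subunit, and limit each permitted direction to α times that score, sparing reactions without genes. Starting where α limits nothing, I will lower it to fit two growth curves and hold back the third for validation.

This approach has little experimental backing, so I will label lipid fluxes unvalidated. A lipid supplement would need explicit uptake, and another model release would need testing for the gap first.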